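Dear colleague, have you ever wondered how a real loss can vanish in the arithmetic? Biochemists divide the signalling lipid PIP2 by its precursor, PI, to allow for the amount of cell material. Suppressing the enzymes that make PIP2 can also lower PI, and nobody knows why. If both fall equally, the ratio reports no change. A baseline is useful only while the treatment leaves it alone.

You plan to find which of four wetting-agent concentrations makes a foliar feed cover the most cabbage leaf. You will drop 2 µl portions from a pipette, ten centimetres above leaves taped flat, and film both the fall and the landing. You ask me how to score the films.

The papers you read will suggest dividing spread diameter by diameter in flight. That diameter would be your PI, a stand-in for how much material went in, so ask whether your treatment can reach it.

With organosilicone herbicide droplets, it can. Pipetting can leave bubbles inside them, more often at higher concentrations. Whereas falling PI flatters a result, an enlarged droplet depresses it, and the spreading factor can decline while wetted area increases. For your wetting agent this is only a suspicion, but it could lead you to reject your best feed.

You are luckier than the biochemists, who struggle to find another precise measure of input, because you set the liquid volume yourself. Keep it equal, confirm it by weighing a batch, and rank the feeds by settled area, measured from above at a fixed time. Calculate any normalising diameter as (6V/π)^(1/3), which gives 1.56 mm. To settle the suspicion, compare each falling droplet with that figure and look inside the oversized ones for bubbles.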